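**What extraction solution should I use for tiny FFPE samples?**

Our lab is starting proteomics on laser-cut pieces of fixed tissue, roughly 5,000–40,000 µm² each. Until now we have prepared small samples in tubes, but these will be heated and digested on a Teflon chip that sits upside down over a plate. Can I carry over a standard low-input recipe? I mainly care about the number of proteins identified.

**Best answer**

A quick run with a tube recipe could understate what your tissue can yield, because such recipes usually contain dodecyl maltoside (DDM). On Teflon there is probably little adsorption for it to block. Expect the most identifications with none, and progressively fewer as you add it.

Put 13 µL of plain 25 mM triethylammonium bicarbonate on each piece and invert onto a prechilled 96-well plate. Give it 40 minutes on a 90 °C block, lid off, and five minutes to cool. Pipette in 2.5 µL of trypsin/Lys-C (5–10 ng/µL) and let the drop hang for an hour at 37 °C. Stop with 1 µL of 10% formic acid, spin into conditioned C18 tips (800 × g, one minute), and omit fixed cysteine alkylation when searching.

Not every lab sees the penalty, so try at least five matched pieces with DDM and five without, plus blanks. Search the sets independently, then compare counts, variability and missed cleavages. None of this is a reason to remove DDM from your tube protocol.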